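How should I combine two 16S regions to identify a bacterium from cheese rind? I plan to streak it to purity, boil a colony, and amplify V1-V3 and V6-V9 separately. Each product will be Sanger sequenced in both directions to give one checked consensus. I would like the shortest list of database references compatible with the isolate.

Merging separate amplifications can cause trouble when software imposes a fixed relationship on their yields, because any mismatch is pushed into the other estimates. Community tools such as SMURF expect each reference to contribute equally wherever it amplifies. PCR bias can make them add references to explain surplus reads, so two regions sometimes resolve a species less well than one.

That only happens if read counts are being fitted. You will have two consensus sequences from one organism, and the amount of each product never enters the calculation.

Search both against the same full-length database, allowing either base at mixed positions, and keep the references compatible with both. That intersection cannot be longer than either list.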